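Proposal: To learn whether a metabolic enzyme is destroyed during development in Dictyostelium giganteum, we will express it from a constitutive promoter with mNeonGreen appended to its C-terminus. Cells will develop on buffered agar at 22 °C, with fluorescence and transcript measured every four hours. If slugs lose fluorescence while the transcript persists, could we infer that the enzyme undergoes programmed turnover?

Review: This design assigns the fate of a whole fusion to one of its halves. When cells enter a new program, either half may become unstable, and the signal falls regardless of which. Transcript measurements cannot separate the two. A vulnerable tag would thus make a stable enzyme appear to be destroyed on schedule.

In D. discoideum, mNeonGreen with a free C-terminus can fluoresce during growth and largely vanish in slugs even without a partner. Degradation is probable but unproven, other labs' results are mixed, and whether giganteum behaves likewise needs testing.

Before inferring turnover, follow unfused mNeonGreen through development, where fading would expose a tag problem. Also build enzyme-Achilles and, if the enzyme tolerates it, mNeonGreen-linker-enzyme. Compare growing cells with about ten slugs each, holding vector, promoter and imaging constant. Pursue programmed turnover only if these alternative fusions disappear too.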